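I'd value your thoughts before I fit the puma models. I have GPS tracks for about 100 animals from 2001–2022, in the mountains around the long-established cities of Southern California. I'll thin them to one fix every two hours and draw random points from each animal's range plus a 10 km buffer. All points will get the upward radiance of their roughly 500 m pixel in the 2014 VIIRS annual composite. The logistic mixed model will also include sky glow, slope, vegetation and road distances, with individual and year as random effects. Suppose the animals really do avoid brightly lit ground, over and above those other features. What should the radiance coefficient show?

The model asks whether puma locations are darker than the available points once the other features are accounted for. If they avoid lit ground, the odds of a point being a real fix should fall as radiance rises.

I do pause at using one 2014 map for two decades of tracks. For that to overturn the result, though, bright and dark places would need to have swapped over much of these ranges. Around long-established cities, the broad pattern is persistent: built-up valleys stay bright and rugged mountains stay dark. New subdivisions and changes of lamp will misrepresent some pixels, but those changes are small beside the urban-to-wildland contrast at 500 m. Used and random points also get their values from the same map. I'd expect some blurring, most likely weakening the estimate a little, with no reason for its sign to reverse.

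So the radiance coefficient should be negative, with an odds ratio below one, meaning that brighter ground is less likely to be selected than otherwise similar dark ground.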